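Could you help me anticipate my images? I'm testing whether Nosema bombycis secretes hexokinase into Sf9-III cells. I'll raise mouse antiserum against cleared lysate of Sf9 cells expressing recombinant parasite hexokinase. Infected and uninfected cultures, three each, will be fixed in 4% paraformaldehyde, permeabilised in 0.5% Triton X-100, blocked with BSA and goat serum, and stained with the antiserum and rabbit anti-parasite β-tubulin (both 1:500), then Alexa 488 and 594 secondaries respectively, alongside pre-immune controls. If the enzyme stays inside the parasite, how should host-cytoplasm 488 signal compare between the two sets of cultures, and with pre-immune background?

The obvious expectation is that, without secretion, 488 signal would be confined to the tubulin-positive parasites, leaving host cytoplasm at pre-immune background in both sets of cultures.

That requires an antiserum specific for the parasite enzyme, and your immunogen is very unlikely to give one. Clearing a lysate removes debris but leaves thousands of soluble Sf9 proteins. Even with good expression, these will make up most of the injected protein, and they are foreign to a mouse. You will therefore raise antibodies against many of them, possibly including host hexokinase, and then apply the serum to essentially the same cells.

Could that staining be weak enough to ignore? Probably not, since immune sera commonly react with abundant antigens at dilutions well beyond 1:500. BSA and goat serum reduce nonspecific sticking but will not stop antibodies binding their own antigens. The pre-immune control cannot account for it either, because that serum was collected before the anti-Sf9 antibodies arose.

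So even if the enzyme stays inside the parasite, expect host cytoplasm to stain well above pre-immune background, and about equally in infected and uninfected cultures. The 594 channel should still pick out parasites only in infected cultures. Comparing infected cells with the pre-immune control alone would falsely suggest secretion, although the uninfected cells would expose the error. Equal staining would not rule secretion out, because a modest amount of exported enzyme could be lost in that bright background.

I would immunise with purified hexokinase, ideally expressed in E. coli so that no insect proteins come with it. If the serum has already been made, adsorb it thoroughly against uninfected Sf9 material or affinity-purify it on the purified enzyme. Before interpreting any cytoplasmic signal, confirm that it detects the expected band only in infected lysate and leaves uninfected cells close to pre-immune background.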